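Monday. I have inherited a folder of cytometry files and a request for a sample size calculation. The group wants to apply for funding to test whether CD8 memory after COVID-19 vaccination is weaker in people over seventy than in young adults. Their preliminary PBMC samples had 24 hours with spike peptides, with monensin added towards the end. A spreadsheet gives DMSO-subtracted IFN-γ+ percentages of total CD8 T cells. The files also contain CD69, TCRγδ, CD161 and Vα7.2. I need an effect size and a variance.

What catches my eye is a total CD8 gate after 24 hours of stimulation, being compared across ages. By then, IFN-γ from spike-specific cells will have drawn in MAIT, γδ and NK cells, possibly as most of the producers. MAIT cells are largely CD8+ and tend to be scarcer in older people. I could end up powering the project on a difference in MAIT abundance.

Would it be large enough to matter? With f as the MAIT share of the gate, the measured value is (1 − f) × conventional response + f × MAIT response. Suppose everyone's true response is 0.3% and one MAIT cell in ten joins in. A young adult with f at 6% reads about 0.9%, while an older adult with f at 1% reads about 0.4%. That is a twofold gap with identical memory.

The DMSO subtraction doesn't rescue the spreadsheet, since those wells had no peptide response to set bystanders off. Nor can I filter on CD69, which bystanders also turn on. I have to return to the raw files.

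1. I will keep live, single CD3+ lymphocytes, so NK cells are gone.
2. I will take out TCRγδ+ cells, followed by Vα7.2+CD161-high cells, using the combination to avoid losing conventional cells that bear just one marker.
3. From what is left, I will gate CD4 and CD8, express IFN-γ+ cells over conventional CD8 cells, and subtract DMSO under the same gates.
4. I will backgate the old positives and plot old against new values for every donor.
5. I will compare MAIT frequencies between paired wells, in case downregulation has hidden some.
6. Only then will I estimate the age difference and variance for the sample size.

For the application, I will propose about eight hours of stimulation. Since that could alter the variance, I will ask for several donors to be run at both durations before we fix the recruitment target.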